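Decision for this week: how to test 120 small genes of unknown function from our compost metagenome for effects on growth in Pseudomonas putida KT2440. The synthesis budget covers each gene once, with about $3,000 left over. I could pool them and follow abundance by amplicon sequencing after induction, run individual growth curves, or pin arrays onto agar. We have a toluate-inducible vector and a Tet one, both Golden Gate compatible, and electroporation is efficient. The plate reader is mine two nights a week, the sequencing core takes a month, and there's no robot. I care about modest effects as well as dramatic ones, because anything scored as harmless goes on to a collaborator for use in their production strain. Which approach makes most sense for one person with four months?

I'd run individual growth curves. Your reader time covers 120 genes, and calling one harmless deserves a direct measurement. Pinning misses modest effects, while pooling is sensitive but costs a month per attempt and pays off with larger libraries.

1. During synthesis, test both vectors with GFP and a known toxic gene. Try 1 mM m-toluate first, choosing Tet if it gives comparable expression with less leak. Order ends that fit both.

2. By week 7, finish cloning and sequence verification, allowing about $1,800. Flag unclonable genes as possibly toxic.

3. In weeks 8 to 12, run 40 genes per plate, induced and uninduced, leaving 16 wells for blanks, empty vector, GFP and toxic controls. Three independent replicates take nine nights. Use 150 microliters at 30°C with continuous shaking, starting at OD 0.02 and changing positions between runs.

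4. Compare growth rate, lag and yield with same-plate controls. Pass genes only when the confidence interval excludes a defect your collaborator would care about, perhaps 5 to 10%.

5. Spend the last month on borderline genes, competing them against a fluorescent reference if curves can't resolve them.

An underexpressed gene also looks harmless, so match or exceed your collaborator's expression level, use their medium, and report passes as "no defect detected under these conditions." If you choose Tet, even saturating inducer may leave some repression. Your vector may be fine, so check in step 1 by comparing induced GFP with a version lacking tetR. If that version is much brighter, retest passes in it, flagging any that reproducibly give far fewer transformants than empty vector or grow more slowly.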